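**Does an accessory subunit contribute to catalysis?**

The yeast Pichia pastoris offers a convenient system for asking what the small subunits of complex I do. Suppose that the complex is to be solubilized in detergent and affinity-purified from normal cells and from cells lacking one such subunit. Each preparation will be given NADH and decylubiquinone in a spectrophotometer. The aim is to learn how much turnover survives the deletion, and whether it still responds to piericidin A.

The choice of electron donor matters most. In the yeast Yarrowia lipolytica, the alternative NADH dehydrogenase NDH2 can co-purify with complex I through nickel-affinity and size-exclusion chromatography, even when the product looks homogeneous on a native gel. NDH2 is largely insensitive to piericidin, so its NADH rate makes an inactive mutant look active and resistant. Pichia also has alternative dehydrogenases, so treat carryover as possible until checked. Deamino-NADH (dNADH) largely removes the false rate because complex I oxidizes it and NDH2 uses it poorly.

1. Start from conditions that work for Yarrowia: 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS, 200 µM decylubiquinone and 0.5 µg/mL enzyme at 32 °C.

2. Give each enzyme four reactions, using 200 µM dNADH or 200 µM NADH, each with and without 1 µM piericidin A.

3. Follow the absorbance at 340 nm minus that at 380 nm. With a 1 cm path, divide the decrease per minute by 4.81 mM⁻¹ cm⁻¹ and by the enzyme concentration in mg/mL to obtain µmol min⁻¹ mg⁻¹.

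4. Compare the donors. An insensitive rate seen only with NADH points to NDH2. One that persists with dNADH, above inhibited wild type, calls for investigating true resistance or side reactions at the flavin.

5. To look for the contaminant itself, run 20 µg on 10–20% SDS-PAGE and identify extra bands by mass spectrometry. Yarrowia NDH2 runs near 60 kDa. An absent band does not guarantee absent activity, so let the rates decide.

Base the conclusion about the subunit on the dNADH reactions, taking inhibited wild type as the background. Report a piericidin-sensitive rate above that level as surviving turnover, and score a mutant that only reaches that level as having no detectable activity.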